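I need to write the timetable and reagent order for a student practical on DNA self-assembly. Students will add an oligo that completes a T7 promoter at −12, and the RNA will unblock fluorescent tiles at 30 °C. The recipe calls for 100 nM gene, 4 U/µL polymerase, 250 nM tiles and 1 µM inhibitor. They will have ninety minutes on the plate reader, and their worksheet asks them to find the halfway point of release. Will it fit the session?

It should fit if I order the right gene. The recipe does not say which strand the oligo completes, and my timetable hangs on that. With the nick in the template strand, these amounts free half the tiles in roughly an hour. With it in the non-template strand, transcription is slower and the halfway point comes at about two hours, after the students have left. Treating the layouts as equivalent could cost them the exercise.

I will order an unbroken non-template strand, a template strand lacking its upstream end, and an activator that supplies that end. Each group gets activator equimolar to gene.

Before printing the schedule, I will rehearse with our transcript, running both nicks, an intact promoter and no-activator wells from the enzyme batch the class will use. I need onset delays and half-times, since a good final signal says nothing about fitting the session. The rehearsal will also give students a full-release value for locating halfway.

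I will order the template-nicked gene for the class and provisionally keep the ninety-minute slot.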